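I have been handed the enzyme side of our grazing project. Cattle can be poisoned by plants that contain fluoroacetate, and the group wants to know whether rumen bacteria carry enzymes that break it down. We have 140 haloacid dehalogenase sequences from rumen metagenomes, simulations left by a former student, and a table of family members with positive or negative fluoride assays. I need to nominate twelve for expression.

It would be quickest to sort the simulations by halide-pocket width, but a narrow pocket does not distinguish a defluorinator. Neither does membership of one clade. Even matching active sites can behave differently, because residues elsewhere, particularly in the C-terminal tail, contribute. I need to learn from whole sequences with measured activity.

1. I will gather the assayed enzymes, including confirmed negatives. If there are too few, I will first assay representatives of different clusters.
2. I will make a structure-aware alignment with the rumen sequences, leaving the ends intact, then discard invariant columns and one-hot encode the others.
3. I will fit a random forest of 1,000 trees, cross-validating features per split, node size, and splitting rule, and repeating stratified 80/20 splits.
4. Since near-duplicates flatter accuracy, I will also withhold entire clusters, with mutants beside their parents, and compare against nearest-homolog prediction. If both do poorly, diversity decides.
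5. Otherwise, I will rank by full-length probability, using a model of the last 41 aligned positions only as a cross-check. Around nine picks will be varied sequences above about 0.8, and three will probe lower scores. Anything at or below 0.5 gets low priority.
6. I will wash expressing cells twice in HEPES, since phosphate above 100 µM interferes, and incubate them with 1 mM fluoroacetate for 24 hours at 37 °C. Parallel chloroacetate tests will distinguish dead protein from dechlorination-only enzymes.
7. I will mix 200 µL of supernatant with 40 µL of reagent (400 µM xylenol orange, 250 µM zirconium, 7.8 M HCl) and read within 15 minutes against matrix-matched standards. An A480/A540 ratio above 1.8 means over 100 µM fluoride, and below 1.2 is negative.
8. I will confirm hits using purified protein and ion chromatography, then retrain.

The cutoffs rest on thin evidence, which is why the lower scorers deserve their wells.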